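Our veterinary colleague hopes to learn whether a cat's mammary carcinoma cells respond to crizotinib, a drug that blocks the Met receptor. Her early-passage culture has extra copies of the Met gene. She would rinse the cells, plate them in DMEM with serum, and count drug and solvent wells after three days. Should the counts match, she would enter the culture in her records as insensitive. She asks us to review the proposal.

The design cannot distinguish insensitive cells from cells that never divided. Despite Met amplification, a line from a recurrent mouse mammary tumor needs the Met ligand, hepatocyte growth factor (HGF), to proliferate. Results elsewhere are mixed, but if the cat cells share that need, her plate could hide a real drug response.

She should check by adding a starting count and a second set of replicate drug and solvent wells containing 250 ng/mL HGF. With crizotinib at 500 nM, she can calculate three-day doublings as log2(final count/starting count). Comparing the solvent groups reveals any need for HGF, and comparing drug with solvent within each medium reveals sensitivity.

"Can I count on HGF to get them growing?" she asks.

No. That dose works in the mouse line, and her plate will show whether it suits these cells. If both solvent groups stall, she should repair the culture conditions first. Equally good growth means dropping HGF, and a partial boost means testing both ways. If HGF proves essential, she should keep it in and base her entry on those wells.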